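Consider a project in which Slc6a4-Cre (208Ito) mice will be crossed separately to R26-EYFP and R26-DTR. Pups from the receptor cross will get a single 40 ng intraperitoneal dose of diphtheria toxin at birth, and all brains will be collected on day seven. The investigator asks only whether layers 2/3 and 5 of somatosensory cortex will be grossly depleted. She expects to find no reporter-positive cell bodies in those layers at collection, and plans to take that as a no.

A hasty report would stretch her answer into a claim that the whole cortex is spared, which would be wrong. The questions below work out how far her reading holds.

Question 1. When does a negative map at one week mislead with this driver?

It misleads when the conclusion involves layer 6 or requires a purely thalamic lesion. Layer 6 carries a weak label at birth and loses it over the following week, and dosing at birth leaves it with about half its normal complement of Tbr1-positive neurons. Someone explaining a phenotype would therefore have to image the reporter at both ages and count every population labeled at either against toxin-treated Cre-negative animals.

Question 2. Does that undermine this investigator's reading?

No. Her question is confined to layers 2/3 and 5, and those layers show no detectable loss under these conditions. Her driver, reporter, receptor line, dose, route, ages and cortical area are all ones for which that holds. The negative map thus gives the right answer for her layers, and neither a newborn reporter series nor a layer 6 count would alter it.

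Question 3. What should she do, and what should she write?

She should proceed as planned. First, she genotypes the pups and fixes the brains on day seven. Second, she cuts sections through somatosensory cortex and uses a nuclear counterstain to locate the layer boundaries. Third, she confirms that the thalamus is fluorescent in the reporter animals, so that a blank cortex cannot be put down to failed detection. Fourth, she inspects layers 2/3 and 5 for labeled cell bodies, distinguishing them from labeled axons passing through. Finally, she records the result layer by layer, together with the dose and ages. On seeing the expected negative map, she should conclude that somatosensory layers 2/3 and 5 are not grossly depleted.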